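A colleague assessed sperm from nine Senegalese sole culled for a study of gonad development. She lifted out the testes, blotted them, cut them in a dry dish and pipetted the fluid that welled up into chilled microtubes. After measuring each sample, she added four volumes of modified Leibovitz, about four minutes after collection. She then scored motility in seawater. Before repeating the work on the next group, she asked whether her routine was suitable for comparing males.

With sole, a reviewer should ask what the sperm were exposed to before dilution. Milt stripped through the pore is nearly always mixed with urine, which seems to activate the cells by altering osmolality and pH. A delay of minutes then reduces both motility and keeping quality, which is why stripped milt is best drawn into a syringe preloaded with extender.

Her samples, however, were taken from testes that had been lifted out of the body. They had no contact with urine, so that reason for instant dilution does not apply. Measuring first and diluting promptly is appropriate, and she should process the next group in the same way.

1. Remove the testes intact and blot away blood and surface moisture.
2. Cut the same region in each male, using dry instruments, and transfer the fluid to a chilled, labelled microtube.
3. Measure the volume by pipette.
4. Add four volumes of extender, such as 80 µL for a 20 µL sample, and mix gently. This gives a dilution factor of five.
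5. Hold the tube over ice, and score all males at a similar interval after collection.
6. Activate 1 µL in about 20 µL of seawater and read motility at 30 seconds. Make three separate activations and average them.
7. Record every male, including any with no movement. If zeros are common, give the proportion of motile samples together with the motility among them.
8. Refrigerate anything needed later at 4°C, and test it again before use.

Her report should describe the material as testicular sperm, since it may include cells less mature than those released by stripping. All her males were sampled alike, so the comparison among them is sound and the first nine results can be kept.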